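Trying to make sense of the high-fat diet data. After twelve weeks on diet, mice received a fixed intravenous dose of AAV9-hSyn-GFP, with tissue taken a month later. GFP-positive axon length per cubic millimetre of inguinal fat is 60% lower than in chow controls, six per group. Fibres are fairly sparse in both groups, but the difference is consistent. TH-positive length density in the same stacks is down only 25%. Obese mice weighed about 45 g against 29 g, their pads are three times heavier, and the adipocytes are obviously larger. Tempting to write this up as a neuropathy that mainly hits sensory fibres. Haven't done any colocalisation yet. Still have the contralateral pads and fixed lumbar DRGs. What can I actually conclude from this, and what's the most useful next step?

You can conclude that labelled fibre density is lower, but not that axons were lost or that sensory fibres are selectively affected.

- Expansion could explain the whole drop. With roughly triple the volume, total GFP length would be about 1.2 times control and TH length about 2.25 times.
- Systemic AAV9-hSyn can miss both CGRP-positive and TH-positive axons in inguinal fat, so your sparse GFP may mark an unrepresentative subset. This varies between labs, so check the overlap in your chow controls.
- Poorer transduction could explain the GFP versus TH gap, since obese mice received about 35% less vector per gram.
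- hSyn is not sensory-specific, and some sensory fibres express TH.

Next, stain the contralateral pads for PGP9.5, TH, CGRP and GFP, checking antibody penetration and calculating length per whole pad. Alongside, count the GFP-positive fraction of DRG neurons, ideally at L1 and L2. Fewer labelled neurons with preserved total innervation points to delivery. Reduced total CGRP and TH-negative fibre length would support sensory loss. If GFP misses either class, rely on the stains and pilot EF1α for future cohorts.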